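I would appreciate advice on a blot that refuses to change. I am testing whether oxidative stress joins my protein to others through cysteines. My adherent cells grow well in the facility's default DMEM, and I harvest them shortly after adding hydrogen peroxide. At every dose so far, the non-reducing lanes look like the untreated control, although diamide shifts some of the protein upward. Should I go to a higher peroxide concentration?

Grow your cells in low-glucose DMEM, at 1 g/L, and deliver the peroxide in that same medium before raising the dose. Default DMEM is often 4.5 g/L, which can conceal a response, probably by fueling the NADPH-dependent systems that undo disulfides. Simply washing into buffer for treatment is unlikely to help.

Set up both glucose levels, trying an overnight adaptation and one lasting several days. Give each an untreated dish, since glucose restriction might cause oxidation itself, and retain your diamide control. Collect early, incubating cells with 100 mM N-ethylmaleimide in PBS at 37°C for five minutes before lysing with 100 mM iodoacetamide. Enrich your protein by immunoprecipitation and check that any slow bands vanish with reductant.

If peroxide still does nothing, blot for phosphorylated CHK2 to confirm delivery, then try glucose oxidase or auranofin.

This recommendation comes from limited evidence on overexpressed p53 in one cell line, and some proteins oxidize readily in high glucose. Your side-by-side comparison will tell you whether it applies.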